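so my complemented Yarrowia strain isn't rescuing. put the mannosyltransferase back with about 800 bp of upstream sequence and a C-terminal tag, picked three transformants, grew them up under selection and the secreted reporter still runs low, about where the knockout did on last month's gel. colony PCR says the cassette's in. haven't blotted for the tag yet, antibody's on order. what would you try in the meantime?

I'd first rerun the reporter from wild type, knockout and all three transformants on one gel, grown in the same medium, with empty vector controls if you keep selection. Last month's gel could hide a partial rescue. If there's really none, the tag is my main suspect, since the C terminus of many Golgi mannosyltransferases is part of the catalytic domain.

1. Start an untagged version now. If it rescues, you have your answer without the antibody.
2. Amplify and sequence the whole cassette from the transformants, checking the start codon, any intron, the tag frame and the terminator. Colony PCR doesn't show that it's intact.
3. Do RT-qPCR against wild type, with knockout and no-RT controls. Yarrowia promoters can be long, so if transcript is low, use 1.5 to 2 kb upstream or the TEF promoter. Building that alongside the untagged version saves a round.
4. Screen another eight or so transformants, because integration is often random and expression varies with position.

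If an expressed, untagged copy still fails, restore the gene at its own locus or test an independent knockout, as a second mutation or a disturbed neighbouring gene may be responsible.

Freeze cell pellets now for the tag blot, since the enzyme should be in the membranes.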